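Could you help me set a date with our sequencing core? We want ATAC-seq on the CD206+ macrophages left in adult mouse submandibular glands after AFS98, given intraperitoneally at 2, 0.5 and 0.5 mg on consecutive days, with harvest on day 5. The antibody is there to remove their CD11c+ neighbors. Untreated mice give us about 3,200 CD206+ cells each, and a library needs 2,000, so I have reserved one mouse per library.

Hold the booking until you have piloted this regimen, because it may remove your CD206+ cells too. Labs disagree, for untested reasons, with results ranging from relative sparing to marked loss. Provisionally assume that a tenth of each subset remains. With a 1.5 safety factor, each library needs 2,000 × 1.5 ÷ 320, rounded up to ten mice. Count both subsets per gland in a few treated and isotype animals, since percentages can hide losses, and confirm with IBA1/CD163 sections. Then recalculate, order the mice and book the core.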